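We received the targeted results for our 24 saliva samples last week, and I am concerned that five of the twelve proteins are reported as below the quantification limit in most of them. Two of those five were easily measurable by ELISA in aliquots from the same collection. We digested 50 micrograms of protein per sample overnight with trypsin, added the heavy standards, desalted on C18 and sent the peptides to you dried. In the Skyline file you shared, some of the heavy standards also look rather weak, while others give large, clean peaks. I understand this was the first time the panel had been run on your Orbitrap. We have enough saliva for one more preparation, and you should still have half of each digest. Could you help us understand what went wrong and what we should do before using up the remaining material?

The weak heavy standards suggest a peptide recovery or measurement problem, so these proteins may well be present. Please keep the saliva frozen while we investigate. Poor digestion would not explain weak standards added afterwards.

We should first check whether the weak standards belong to those five proteins, then run the heavy mix alone. As the panel is new to our Orbitrap, settings are my first suspect. Strong precursors with weak fragments would call for optimising collision energy, while clipped peaks would need corrected retention windows. Short, doubly charged peptides ending in arginine break easily and often need only about half the usual energy on a Q Exactive Plus. Other models may differ, so we would test any such peptides from the lowest setting upwards.

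If the standards look good alone, we would inject a little retained digest with and without fresh heavy mix. A strong added signal would point to losses during desalting, drying or redissolving. A weak one would indicate suppression, needing further cleanup or a longer gradient. We would then test two or three digests before rerunning the rest.

Where the heavy signal is strong but the natural peptide is missing, low abundance or incomplete digestion is likelier. ELISA is often far more sensitive, so those proteins may need enrichment, different peptides or ELISA itself.

Could you send the ELISA concentrations, your digestion protocol, the spike amounts and some heavy mix? These will show whether those two proteins are within reach before you commit the last saliva.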